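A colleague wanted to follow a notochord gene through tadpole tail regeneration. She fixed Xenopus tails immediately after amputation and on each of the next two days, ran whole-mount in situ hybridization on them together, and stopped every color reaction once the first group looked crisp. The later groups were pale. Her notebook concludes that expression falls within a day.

That conclusion is premature. A fresh cut admits reagents to the notochord, but wound epithelium seals it within a day, so real expression can go unseen. She should set her conditions on the healed tails. Give them 15 minutes of proteinase K, 10-minute washes in PBS with 0.2% Tween, and about 24 hours in BM Purple with levamisole, watching sense controls for background. Fresh cuts may saturate, which is acceptable. These timings have only qualitative support, so she should hybridize on sections before reporting any decline.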